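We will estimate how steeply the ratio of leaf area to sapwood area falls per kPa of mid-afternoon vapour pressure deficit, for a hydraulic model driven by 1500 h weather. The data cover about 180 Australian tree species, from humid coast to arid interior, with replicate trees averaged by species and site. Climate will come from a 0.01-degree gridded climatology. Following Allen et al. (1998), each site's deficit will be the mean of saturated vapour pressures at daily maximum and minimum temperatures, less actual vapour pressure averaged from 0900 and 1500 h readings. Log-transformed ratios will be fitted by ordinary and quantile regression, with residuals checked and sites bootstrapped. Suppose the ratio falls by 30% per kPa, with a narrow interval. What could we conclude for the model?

The Allen formula estimates a daily mean deficit, whereas the model runs on the afternoon peak. The gap widens inland: roughly 0.7 versus 1.4 kPa on a humid coast, and 2.5 versus 4 kPa in the interior. Each daily mean kPa therefore represents about 1.5 afternoon kPa. The decline would be real, since the two measures rank sites similarly, but 30% would overstate it for the model, where the equivalent is roughly 20% per kPa. Bootstrapping cannot reveal this scaling error. We will therefore recalculate deficit as saturated vapour pressure at 1500 h temperature (or the daily maximum) less 1500 h vapour pressure, and refit before using the slope.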